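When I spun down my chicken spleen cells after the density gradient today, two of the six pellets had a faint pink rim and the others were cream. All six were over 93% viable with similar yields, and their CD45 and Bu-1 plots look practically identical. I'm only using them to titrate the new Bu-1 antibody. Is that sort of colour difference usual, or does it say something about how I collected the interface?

Yes, that's usual. The pink rim is almost certainly a few red cells carried over with the interface. You may have dipped slightly deeper in those two tubes, or those spleens may have held more blood, but with matching viability, yields and plots, your collection is fine.

Go ahead with the titration without further cleanup. Chicken red cells are nucleated and can overlap lymphocytes on scatter, but your CD45 gate will exclude them.

Use one sample or a single pool throughout, so every dilution sees the same cells. Six to eight twofold dilutions, starting at twice the suggested concentration, should cover it. Keep cell number and volume constant, and choose the lowest concentration on the stain index plateau.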